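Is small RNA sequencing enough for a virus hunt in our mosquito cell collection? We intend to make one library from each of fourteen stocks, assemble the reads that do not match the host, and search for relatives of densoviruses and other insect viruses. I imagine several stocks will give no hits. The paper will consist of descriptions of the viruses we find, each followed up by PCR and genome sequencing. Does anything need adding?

Most people would start by assembling the reads and pursuing the hits, and for your project that is the right choice. Small RNA sequencing reveals many persistent infections, including densoviral ones.

Trouble arises when someone takes a library without hits as proof of a clean culture. In Anopheles gambiae Mos55 cells, a stock can be positive for densovirus by RT-PCR and show no densoviral small RNAs, although another positive stock shows plenty. Anyone certifying cells or choosing an uninfected control therefore needs a controlled RT-PCR on that particular stock.

Your paper, however, will describe only viruses that you find and then confirm. A missed virus would make the catalogue shorter, but every entry would remain sound. You have no claim of absence to support, so you do not need to test all the stocks that give no hits.

If those stocks appear in a sample table, give their status as undetermined, with no viral small RNAs detected. Go ahead with the fourteen libraries and spend your follow-up effort on the candidates they reveal.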